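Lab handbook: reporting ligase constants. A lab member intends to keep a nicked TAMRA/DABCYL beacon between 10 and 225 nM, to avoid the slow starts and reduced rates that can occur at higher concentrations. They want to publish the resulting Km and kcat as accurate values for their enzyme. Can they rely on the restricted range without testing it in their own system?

No. That range is a workable default for apparent constants, but it comes from experience with just one ligase and beacon, and milder distortion within it could still lower both values.

1. Assay 100, 225, 300, 600 and 1,200 nM, reading every 5 seconds beside enzyme-free nicked and sealed standards. This shows whether trouble begins near 300 nM, elsewhere or not at all.
2. Use the full range if the standards are linear and no lag or downturn appears, because higher concentrations define Vmax better.
3. Otherwise, quantify early product by urea gel with quencher-free DNA. Multiply fraction ligated by substrate concentration so that saturation is not mistaken for inhibition.
4. Consider real inhibition if the gel rates decline. If they stay level or rise, fit Michaelis–Menten below the affected concentrations, since including them depresses both constants.
5. Try gel time courses first when Km nears the cutoff, as twice Km gives only two-thirds of Vmax.
6. If testing is impossible, use 10–225 nM, remove lagging concentrations, omit any inhibition term and publish the constants as apparent.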